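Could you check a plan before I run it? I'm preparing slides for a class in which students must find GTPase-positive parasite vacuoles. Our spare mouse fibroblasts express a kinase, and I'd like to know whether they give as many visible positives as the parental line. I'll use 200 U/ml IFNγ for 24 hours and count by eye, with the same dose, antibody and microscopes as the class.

A strong stimulus followed by yes-or-no scoring can pass a badly weakened system, because a little activity is enough to earn a yes. Impaired bacterial sensor kinases, for instance, can still give a normal reporter response. In your cells, heavy induction and counting could likewise hide a real reduction in GTPase loading.

That would matter if you were asking whether the kinase inhibits loading. You only need the fraction that students can see at this dose, which is exactly what you'll measure. A thinner coat that remains visible serves the class, and one that becomes invisible will lower your count. Run it as written, and use the spare line if the counts agree.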